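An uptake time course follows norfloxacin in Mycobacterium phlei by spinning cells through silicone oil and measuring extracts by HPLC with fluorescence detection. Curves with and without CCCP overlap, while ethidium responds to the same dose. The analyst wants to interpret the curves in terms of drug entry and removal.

Assigning removal to ATP-driven pumps would assume that CCCP stopped proton-driven norfloxacin export. Limited evidence indicates that ethidium cannot guarantee this.

Model internal concentration as dC/dt = P(C_out − C) − kC, with passive permeability P, pumping k and no metabolism. Raising P or lowering k increases C. Successful fixation makes k zero, so before equilibrium only permeability differences remain.

Therefore, knock down candidates across families and calculate R = C(depleted) / C(undepleted) separately in live and fixed cells. Reduced pumping lifts only live R, whereas leakiness lifts both. Because k requires activity, check that restoring active protein lowers C while equally abundant inactive protein fails.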